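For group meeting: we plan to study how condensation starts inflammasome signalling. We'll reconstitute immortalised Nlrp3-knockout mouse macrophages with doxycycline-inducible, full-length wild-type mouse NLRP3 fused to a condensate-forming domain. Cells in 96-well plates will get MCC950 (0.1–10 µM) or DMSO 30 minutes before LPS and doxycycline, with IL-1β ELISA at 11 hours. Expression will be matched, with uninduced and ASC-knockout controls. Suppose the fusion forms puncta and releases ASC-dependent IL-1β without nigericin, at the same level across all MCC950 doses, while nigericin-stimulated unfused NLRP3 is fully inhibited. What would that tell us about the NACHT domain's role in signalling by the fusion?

We would be tempted to say that condensation bypasses the NACHT domain, so we should ask what else gives a flat dose response. Could the drug have failed or arrived too late? It is present before doxycycline induces the protein, and 10 µM is far above what normally inhibits NLRP3 in mouse macrophages. Full inhibition of unfused NLRP3 on the same schedule would also dispose of worries about uptake or decay over 11 hours.

Could the IL-1β come from somewhere else? Long LPS exposure or a toxic condensate might spill pro-IL-1β, which an ELISA can detect. But simple leakage should persist without ASC, and the uninduced wells cover LPS alone. With expression matched as well, we can reasonably attribute the signal to the fusion engaging ASC.

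The harder question is whether MCC950 resistance means NACHT independence. The compound binds a pocket in the NACHT domain and stabilises its closed, inactive conformation. That pocket is rearranged when the protein opens. If high local concentration favours the open oligomer, or the added domain disrupts the resting assembly, the fusion could bind the drug poorly while still relying entirely on NACHT nucleotide binding and oligomerisation. Alternatively, condensation could gather enough pyrin domains to nucleate ASC with the NACHT as a passenger. Both mechanisms predict our result, and the nigericin control cannot separate them because it shows drug action on a different protein.

We would therefore conclude that the fusion signals through ASC and is insensitive to MCC950 up to 10 µM, leaving the NACHT domain's role unresolved. We are confident about that limit, although bypass remains possible. We will add a Walker A mutant of the fusion, comparing it at matched expression and checking that it still forms puncta. Lost IL-1β with intact puncta would indicate that signalling still needs a nucleotide-binding NACHT, while preserved release would support bypass of that particular function.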